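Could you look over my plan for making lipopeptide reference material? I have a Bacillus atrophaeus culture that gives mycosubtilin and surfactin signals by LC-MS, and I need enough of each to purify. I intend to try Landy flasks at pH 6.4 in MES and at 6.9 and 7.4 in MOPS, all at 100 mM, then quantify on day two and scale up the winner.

Put all three conditions in 100 mM MOPS alone, even though pH will wander a little further. In B. subtilis, that much MES can shrink mycosubtilin yield roughly sixfold, so your plan could discard the best pH. Whether your species shares this sensitivity is uncertain, and extra MES flasks at 6.4 will let you check. Measure pH and both compounds every 12 hours, continuing to at least 72. Surfactin can build up after day two while mycosubtilin passes its maximum, so your two preparations may need separate harvests.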